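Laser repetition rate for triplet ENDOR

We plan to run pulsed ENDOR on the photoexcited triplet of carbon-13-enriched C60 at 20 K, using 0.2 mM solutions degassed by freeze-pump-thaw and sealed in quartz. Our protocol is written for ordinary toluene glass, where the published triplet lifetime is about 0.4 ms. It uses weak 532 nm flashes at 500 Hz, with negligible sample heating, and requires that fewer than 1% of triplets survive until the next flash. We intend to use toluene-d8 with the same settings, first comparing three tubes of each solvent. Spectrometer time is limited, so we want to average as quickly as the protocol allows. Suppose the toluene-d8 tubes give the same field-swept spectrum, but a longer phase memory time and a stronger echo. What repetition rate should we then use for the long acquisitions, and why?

At 500 Hz you have 2 ms between flashes, or five lifetimes, which leaves about 0.7% of the triplets. Your 1% limit corresponds to roughly 540 Hz, so there is almost no speed left to gain. What matters is whether deuteration lengthens the lifetime enough to force you slower.

The longer phase memory time is not evidence that it does. Phase memory describes the loss of spin coherence, much of it driven by flip-flops among solvent protons. Deuterons have much smaller magnetic moments, so coherence lasts longer. Your repetition limit depends on how quickly the triplet population returns to the ground state, which is a different process. The stronger echo is also expected, since less coherence is lost during the pulse sequence, and needs no buildup of triplets to explain it.

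Deuteration does prolong the triplets of many aromatic molecules, because their own C-H stretches help accept the electronic energy. But C60 has no hydrogens to replace, and its decay should be governed by intersystem crossing within the cage, with only weak coupling to solvent vibrations. Singlet oxygen is sensitive to solvent deuteration despite having no hydrogens, but its intrinsic decay is extremely slow, so the solvent dominates. C60 already has an efficient route of its own.

Other differences between the tubes look unlikely to matter. Oxygen quenching is suppressed by degassing and freezing, heating is negligible, and the carbon-13 enrichment is the same in both solvents. The unchanged spectrum also argues against a substantially different environment or aggregation state.

I would stay at 500 Hz and take the stronger echo as a free gain in sensitivity. I am fairly confident the lifetime will be essentially unchanged. Your margin is thin in either solvent, though, since a true lifetime of 0.44 ms would just break the limit, so record one quick decay of echo intensity against delay after the flash while a comparison tube is loaded.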